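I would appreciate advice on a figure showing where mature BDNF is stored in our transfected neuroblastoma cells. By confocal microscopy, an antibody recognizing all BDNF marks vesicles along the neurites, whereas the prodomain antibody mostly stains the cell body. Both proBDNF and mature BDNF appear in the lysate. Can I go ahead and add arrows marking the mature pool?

Hold the arrows until you have stained cells that make proBDNF without detectable mature BDNF on a reducing blot. Use both antibodies and identical imaging settings. Those neurite vesicles might contain precursor whose prodomain is concealed by folding or a partner, something a denaturing blot would never reveal. If the control has similar vesicles, or you cannot obtain one, write "BDNF without an accessible prodomain epitope" and name neither form. If the pattern appears only alongside cleavage, confirm it with an antibody specific for the cleaved end before calling that pool mature.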